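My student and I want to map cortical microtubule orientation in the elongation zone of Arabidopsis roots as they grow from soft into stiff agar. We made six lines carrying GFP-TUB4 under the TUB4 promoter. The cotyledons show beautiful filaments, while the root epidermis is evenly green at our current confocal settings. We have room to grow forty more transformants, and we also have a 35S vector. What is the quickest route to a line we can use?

Use that growing space for a new construct in which Thr166 of TUB4 is replaced by alanine. What you describe is typical of the wild-type fusion, which joins microtubules in shoots but remains in the cytosol of root cells. Forty more lines will probably look the same, and 35S-driven GFP-TUB4 makes seedlings grow and survive less well.

T166A strongly promotes incorporation in roots. The residue lies near the nucleotide-binding site, and the microtubule-destabilizing kinase NEK6 phosphorylates it in vitro. Avoiding that modification probably explains the benefit, although this has not been shown in plants.

1. Mutate the codon in your existing plasmid, counting from the initiator methionine of tubulin and ignoring GFP. Use exactly this change. T166D acts like wild type, and S314D or T366D drives the fusion into the cytoplasm.

2. Confirm that the construct has roughly 1.5 kb of native promoter and GFP on the N-terminus of full-length TUB4. Plain cDNA is enough, and no special linker is required.

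3. Raise about ten independent lines and judge them in the elongation-zone epidermis. Mount one of your present lines alongside, and look for well-defined filaments with little background.

4. Draw a line across each cell and calculate labelled filament density as the number of crossings divided by the line's length.

5. Stain roots with a tubulin antibody and check that its peaks coincide with GFP. Staining your old lines will also show whether microtubules are present beneath the even glow.

6. Measure root elongation, skewing and cell-file twisting against untransformed seedlings in both agars. Native-promoter T166A plants are described as growing normally, but only qualitatively, and helical growth would confound your orientation maps.

Normal dynamics have not been established for this reporter, so compare it with another marker before quoting catastrophe or shrinkage rates. It also lacks a candidate regulatory site, so it should never be your only reporter for questions about NEK6 or tubulin phosphorylation.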